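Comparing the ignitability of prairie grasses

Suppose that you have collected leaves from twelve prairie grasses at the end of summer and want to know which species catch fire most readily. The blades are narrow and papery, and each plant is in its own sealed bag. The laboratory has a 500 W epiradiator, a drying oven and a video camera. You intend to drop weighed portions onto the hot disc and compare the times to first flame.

Reduce the heating before you measure anything. Such thin blades can ignite as they touch the disc, giving every species a delay near zero. Extra replicates and faster filming are unlikely to help, because placement takes as long as ignition.

Support the leaves on 2-mm wire mesh about 1 cm above the disc. A thermocouple at the empty mesh should read 370–400 °C, with a steady vertical airflow of 0.1 m/s. Load 0.2 g of 2-cm segments, film at 25 frames per second, and divide the frames between placement and first flame by 25. Expect roughly 1–4 s.

These settings rest on limited evidence, so first try your thinnest, driest leaves and your thickest, wettest ones. Raise the mesh if flames appear immediately, or lower it if samples only smoulder. Then fix the height and plan replication from the pilot variance.

Since moisture can dominate a ranking, test each plant both fresh, within 48 hours, and after at least 48 hours at 70 °C. The results describe leaves and cannot replace whole-plant burns.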